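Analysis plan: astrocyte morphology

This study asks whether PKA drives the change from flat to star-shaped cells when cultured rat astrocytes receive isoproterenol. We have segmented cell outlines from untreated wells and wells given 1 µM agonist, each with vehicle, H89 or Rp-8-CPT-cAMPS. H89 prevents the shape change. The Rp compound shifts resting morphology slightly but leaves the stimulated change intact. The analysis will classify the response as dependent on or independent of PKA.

Classifying it as independent now would risk a false negative, because abundant cAMP can overwhelm an Rp antagonist that works in resting cells. We will therefore add 0.3 and 0.25 µM isoproterenol, going lower if the response remains saturated, with the antagonist unchanged. Where vehicle wells still respond clearly, we will test whether the antagonist reduces the change from its own baseline. Off-target explanations for H89 will wait until then.

Any Gi-coupled agonists added later will be handled likewise, since CXCL12 rapidly elevates cAMP in CEM T cells, partly via calcium, despite that coupling.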